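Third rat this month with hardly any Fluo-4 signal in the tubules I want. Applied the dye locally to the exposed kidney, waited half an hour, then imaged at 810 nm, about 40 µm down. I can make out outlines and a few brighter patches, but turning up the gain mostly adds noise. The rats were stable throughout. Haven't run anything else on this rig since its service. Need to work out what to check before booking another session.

My best bet is poor loading, since the capsule is a barrier and AM esters load tubules unevenly, but clear the rig first because it's untested since the service. Those outlines and patches could be just autofluorescence.

Without an animal, image fluorescein or a familiar slide at old settings and compare with pre-service files. If it's dim, check power at the objective, mode-locking, dispersion compensation, alignment, filters and detectors, then call the engineer. Normal power alone doesn't prove good two-photon excitation. Also compare 810 nm with about 920 to 940 nm, which should reduce tubular autofluorescence, as Fluo-4 is dim at resting calcium.

Next test the dye on cultured cells or a fresh kidney slice, at about 5 µM with 0.02% Pluronic, followed by 5 µM ionomycin. No rise on a working rig means replacing the stock, using anhydrous DMSO.

If both pass, it's probably delivery. In the next rat, take a pre-dye image, load under the capsule, allow 45 to 60 minutes and start 15 to 25 µm down. Finish with local ionomycin, where a big rise means the dye was there but dim at rest. If only proximal tubules respond and you need distal segments, more dye is unlikely to help, so move to micropuncture loading, isolated tubules or a GCaMP animal. If you want collecting ducts, prepare for micropuncture into a distal tubule or the adjacent interstitium in that same session, since subcapsular Rhod-2 AM barely labels them in mice and Fluo-4 in rats may behave similarly.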